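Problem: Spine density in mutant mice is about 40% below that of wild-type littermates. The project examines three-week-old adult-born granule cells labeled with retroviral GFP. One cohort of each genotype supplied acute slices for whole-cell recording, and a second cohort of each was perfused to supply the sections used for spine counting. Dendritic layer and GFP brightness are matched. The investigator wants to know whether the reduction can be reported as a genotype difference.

The usual approach is to compare the group densities directly, which can mislead when one group's counts come from cells patched and filled in acute slices and the other's come from perfused tissue. In young granule cells, that difference in handling can by itself nearly halve the density despite bright labeling, and so imitate a phenotype of this size.

Here, every spine count came from a perfused animal. The recordings used separate mice, and no counted cell was sliced alive or patched. That source of loss is absent, and the direct comparison is correct. The shared marker and matched brightness also make unequal detection unlikely.

Proceed with the standard analysis. With genotype concealed, divide spine number by dendritic length, average the cells within each mouse, and compare genotypes using the mouse as the experimental unit. Report both means, their difference and the mutant-to-wild-type ratio with confidence intervals. Apply no preparation factor. If the interval supports a reduction, report it as a genotype difference in perfusion-fixed tissue.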